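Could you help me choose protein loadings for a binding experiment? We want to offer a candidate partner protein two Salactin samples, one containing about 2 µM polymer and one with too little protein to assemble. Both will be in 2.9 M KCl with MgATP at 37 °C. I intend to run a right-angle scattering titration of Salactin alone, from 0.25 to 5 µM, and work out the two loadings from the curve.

The usual approach is to titrate in the binding buffer and look for the bend in the curve, but with Salactin there may be no bend to find. In 2.9 M KCl it pellets with ATP and yet can leave scattering at baseline. You could then choose 3 µM as your unassembled control, well above the concentration at which it starts to pellet.

Run the titration in 17.6% PEG 8000. This gives a critical concentration near the PEG-free pelleting value, and both loadings follow from that threshold.

1. Transfer the stock into ATP-free buffer containing 2.9 M KCl. Use a BCA assay for its concentration, since the protein contains no tryptophan.
2. Make your series with the PEG and 3 mM MgATP, placing several points on each side of 1 µM.
3. Set up ADP and no-protein controls at the same final PEG and KCl. Rising signal in these suggests aggregation or crystallizing salt.
4. Give everything three hours at 37 °C, then read at 315 nm and 90°. Subtract the blanks and locate the start of the rise.
5. Anchor the result with a PEG-free series in 2.5 mM MgATP. After the same incubation, centrifuge for 30 minutes at 436,000 × g and 37 °C, and find where protein begins to appear in the pellet. Expect this apparent threshold to be around 0.1 µM above the optical one.
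6. Calculate the loading as total Salactin = critical concentration + desired polymer. Use the pelleting value, because your binding buffer has no PEG.

Keep the PEG confined to the titration. It produces long Salactin bundles with ATP, and whether it does so by collecting filaments or encouraging assembly is unsettled, so it would complicate a binding result.

If the threshold comes out at 1 µM, load 3 µM for the polymer sample and about 0.3 µM for the unassembled control.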